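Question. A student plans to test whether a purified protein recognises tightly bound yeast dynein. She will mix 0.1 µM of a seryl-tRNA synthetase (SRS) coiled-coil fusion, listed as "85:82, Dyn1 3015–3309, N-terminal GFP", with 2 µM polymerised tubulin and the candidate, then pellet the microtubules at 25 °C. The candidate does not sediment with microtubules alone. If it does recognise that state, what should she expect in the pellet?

Model answer. The experiment relies on a fragment, clamped to a scaffold, to represent one state of a protein that has several. When those states depend on how two helices lie against each other, the positions of the cuts choose the state. Moving one cut by about a helical turn can yield a well-folded protein in a different conformation.

Here SRS clamps the dynein stalk. Although 3015–3309 is sometimes labelled 85:82, it behaves as the weak 89:82 register; the true 85:82 fragment starts four residues later. With a Kd of roughly 8 µM, and assuming fully active protein, the bound fraction is 2/(8 + 2), or about a fifth. A strong binder with a Kd near 1 µM would give two thirds. The weak form can also recruit less partner per bound molecule, so she should expect a faint candidate band, which she might wrongly dismiss.

She should instead graft Dyn1 3097–3220 directly onto SRS's own helices, which gives roughly ninefold tighter binding. If the candidate needs the stalk, she should use 3019–3309, disulfide-linked through K3077C and A3250C, in non-reducing buffer. Before adding any candidate, she should titrate excess tubulin, T, and fit fraction bound = Bmax × T/(Kd + T). She should then vary the fusion at a fixed candidate concentration and plot recruitment against microtubule-bound fusion, keeping 3015–3309 as the weak comparison.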